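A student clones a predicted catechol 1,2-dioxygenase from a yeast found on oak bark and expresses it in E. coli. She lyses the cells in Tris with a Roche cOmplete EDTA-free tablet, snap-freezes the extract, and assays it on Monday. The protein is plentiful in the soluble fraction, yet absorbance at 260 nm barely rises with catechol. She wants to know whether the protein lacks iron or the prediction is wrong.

Such traces arise as active enzyme makes muconate, so they reflect both the gene and the sample's handling.

1. Can she accept either explanation yet? No, because that tablet can nearly eliminate a yeast catechol dioxygenase's activity, despite containing no EDTA.

2. What should she do first? She should lyse halves of a fresh pellet with and without the inhibitor and assay immediately, since freezing or storage can also erase activity.

3. What would settle it? Sensitivity may vary between enzymes, so she should see whether omission restores activity and adding the inhibitor back suppresses it. If so, the gene works.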